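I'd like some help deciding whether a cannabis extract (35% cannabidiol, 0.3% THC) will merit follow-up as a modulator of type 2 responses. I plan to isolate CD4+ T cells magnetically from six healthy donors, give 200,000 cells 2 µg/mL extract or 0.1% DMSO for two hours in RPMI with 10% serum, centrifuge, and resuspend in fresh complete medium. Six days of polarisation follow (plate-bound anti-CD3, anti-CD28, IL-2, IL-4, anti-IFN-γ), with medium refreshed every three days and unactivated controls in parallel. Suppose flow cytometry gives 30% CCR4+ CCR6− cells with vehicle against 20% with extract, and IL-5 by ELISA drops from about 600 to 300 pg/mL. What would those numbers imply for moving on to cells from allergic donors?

At 2 µg/mL, the extract supplies 0.7 µg/mL cannabidiol, roughly 2.2 µM, and about 20 nM THC. Much of this will bind to serum proteins. Outright toxicity to lymphocytes generally needs several times more cannabidiol, so substantial killing in two hours with 10% serum is unlikely.

The first concern is the two-hour exposure set against six days of culture. Cannabidiol enters membranes within minutes, so loading time is ample. If centrifugation leaves roughly 5% of the liquid, carryover is about 0.1 µM, plus whatever the cells and plastic retain, and the medium change lowers it further. Exposure is therefore concentrated before and around the start of activation. Early signalling can shape later differentiation, so a lasting effect is plausible, and washout would tend to understate the effect of continuous treatment. It would not create a difference from identically handled vehicle cells.

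The second concern is that IL-5 depends on cell number as well as secretion per cell. Losing one division out of perhaps four or five could halve it. However, uniformly slower growth would not by itself lower the CCR4+ CCR6− percentage, although division and differentiation are partly linked. That fraction falls by a third, which at equal cell numbers would take IL-5 from 600 to roughly 400 pg/mL. Reaching 300 needs only a further 25% fall in cell yield or secretion. The two readouts thus agree, and a modest growth effect would refine the mechanism without removing the finding.

If consistent across the six donors, these numbers indicate a moderate dampening of type 2 responses and justify moving on to allergic donors. That study should include viable cell counts, a short dose range and a Th1 comparison to establish selectivity. It should also use allergen recall, since established memory Th2 cells may be harder to modulate than cells undergoing polarisation.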